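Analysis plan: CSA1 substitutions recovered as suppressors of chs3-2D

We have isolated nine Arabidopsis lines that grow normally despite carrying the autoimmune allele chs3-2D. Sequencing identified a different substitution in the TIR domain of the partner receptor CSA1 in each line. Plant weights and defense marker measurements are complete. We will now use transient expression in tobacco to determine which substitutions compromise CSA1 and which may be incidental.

Classification will rest on two assays, because an overexpressed receptor pair can produce cell death even when its TIR domain is defective. We will first seek a wild-type CSA1 TIR fragment that reliably kills unaided. If none does, that assay is inapplicable.

Each substitution will be tested in this fragment alone, beside wild-type fragment and GFP, with scoring near day three. It will also be tested in complete CSA1 with autoactive CHS3, against the corresponding wild-type CSA1 mixture. Both formats will be sampled for immunoblotting before collapse.

Given normal accumulation, reproducible outcomes will be interpreted as follows:

- Reduced death in both assays will be the strongest evidence of impairment.
- Reduced death in just one will also count as impairment. Failure confined to the fragment will be reported as a TIR signaling defect undetected by the full-length assay.
- Normal death in both will identify a candidate passenger.

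Poor accumulation will be reported separately. Support for these rules is limited and comes from another receptor, so we will include a neutral variant if available and check discordant variants and candidate passengers genetically.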